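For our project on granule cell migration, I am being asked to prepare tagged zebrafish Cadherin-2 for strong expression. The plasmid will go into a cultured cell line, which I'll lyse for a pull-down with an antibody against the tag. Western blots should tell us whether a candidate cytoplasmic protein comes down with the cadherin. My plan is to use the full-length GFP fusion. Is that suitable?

Strong expression of a cadherin would give me pause if I were filming neurons. In zebrafish granule cells, a form with an ectodomain deletion and an intact tail blocks chain migration, and there is weak evidence that the full-length fusion arrests them too. For movies I would remove EC2–EC4, replace the tail with a fluorescent protein and check bright cells against their neighbors.

But these cells are going into lysis buffer, and nothing I measure depends on their migrating. I need bait that offers all its binding sites. Removing the tail would discard the very region a cytoplasmic partner is most likely to use, making a negative blot uninformative.

The ordinary pull-down controls apply. I'll run input samples, a GFP-only transfection and a control antibody, and verify that the bait is recovered. Beta-catenin, which binds the cadherin tail, will serve as a positive control. A specific candidate band will indicate association in the extract, without proving direct binding.

I'll transfect the full-length fusion as planned.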